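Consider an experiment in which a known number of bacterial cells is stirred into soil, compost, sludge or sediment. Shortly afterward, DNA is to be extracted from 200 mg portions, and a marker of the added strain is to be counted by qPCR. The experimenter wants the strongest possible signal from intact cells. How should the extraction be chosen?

An extract contains only a fraction of the DNA that was in the cells, and that fraction depends on the protocol. Thus, copies measured = cells added × copies per cell × recovery.

With the first two terms fixed, only recovery can raise the signal. Averaged over these materials, beating separated cells alone recovers roughly two to four times as much as beating washed material whole, depending on the organism.

Separation therefore comes first. Wash the cells off, settle the solids at 500×g for 10 minutes, and pellet the pooled supernatants at 10,000×g for 30 minutes, all at 4 °C.

Next comes the matrix. For soil, compost and sludge, washing with PBS-EDTA and then trypsin, and returning the solids for lysis, recovers still more. In sediment, that route can recover under a hundredth, so wash with phosphate buffer and polyvinylpolypyrrolidone and lyse only the pellet.

Finally, recovery varies between laboratories, so it must be compared locally. Using triplicates and an inhibition dilution, calculate R = native 16S yield after separation ÷ yield from washed material lysed whole. Adopt separation if R exceeds 1, and otherwise retain whole lysis.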